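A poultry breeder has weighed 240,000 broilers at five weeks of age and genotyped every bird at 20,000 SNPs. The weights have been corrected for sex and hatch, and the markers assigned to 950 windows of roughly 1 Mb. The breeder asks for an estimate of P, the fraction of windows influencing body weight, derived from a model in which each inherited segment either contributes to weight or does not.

Most people would first give P a uniform prior and fit every SNP with a common effect variance. If each window independently carries effects with probability P, a configuration with w included windows has probability P^w × (1 − P)^(950 − w). Multiplying by the flat prior gives the update Beta(1 + w, 951 − w).

When SNPs vastly outnumber records, noise can inflate w, so P is better learned on a thinned panel and then fixed. Here birds outnumber SNPs twelve to one. Keep every marker, apply the update each iteration and average the converged draws.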